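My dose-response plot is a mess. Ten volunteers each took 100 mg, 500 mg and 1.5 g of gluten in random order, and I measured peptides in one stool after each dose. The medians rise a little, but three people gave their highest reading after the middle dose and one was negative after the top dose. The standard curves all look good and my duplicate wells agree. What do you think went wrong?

The likeliest problem is having only one stool per dose. Peptides emerge over several days, and the peak shifts with transit time, even within one person. A sample near the 500 mg peak can easily beat one from the edge of the 1.5 g peak, and your negative may simply have come too early.

Next comes uneven distribution within the stool, since agreeing wells only show that you measured the same extract consistently. Carryover or background gluten could also inflate the middle dose. After gram doses, peptides can reappear a week or more later, even following negative stools.

Plot the readings against hours since dosing, marking each person's previous dose. Odd results at very short or long intervals suggest timing. Mark positives for a later dose as indeterminate if collected within about eight days of the 1.5 g dose, since either could be the source. Then extract three separate portions of each odd stool. If they disagree, homogenise and re-extract the whole set.

For the repeat, give the doses in ascending order, at least a week apart, with a negative baseline before each. Allow longer for the gluten-free run-in and for any washout after 1.5 g (two weeks is cautious but untested). Collect every stool for about a week, weigh and homogenise each, and sum concentration times weight to estimate total excretion. If that's too much, take one sample daily and use the area under the curve.

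For now, plot one line per volunteer on a log scale, marking the negative at the assay limit. Expect large differences between people even with complete collection.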